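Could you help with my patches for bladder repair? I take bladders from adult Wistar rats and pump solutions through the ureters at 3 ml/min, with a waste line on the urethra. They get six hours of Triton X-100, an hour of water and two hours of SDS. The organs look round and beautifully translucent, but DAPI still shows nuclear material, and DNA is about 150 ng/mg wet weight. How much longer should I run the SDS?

Most people would add SDS time, but in your setup that is likely to remove little extra DNA and strip more glycosaminoglycan. Those round bladders are filling. Compared with free drainage, filling leaves two to three times the DNA, thins the wall and loses much of the matrix. Fix the outlet first.

1. Take a new bladder, frozen at −80°C for at least 24 hours and thawed at room temperature, and cut off its apex.
2. Connect both ureters with 26-gauge needles and keep your 3 ml/min. Whenever the organ swells, clear or widen the opening.
3. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, then rinse with deionized water for 24 hours.
4. Compare DAPI staining, DNA, collagen, glycosaminoglycans and thickness with native bladder. Only then look for the shortest SDS exposure that clears nuclei.

The usual 50 ng/mg DNA limit refers to dry tissue, so divide your wet value by (1 − water fraction). You may still need a nuclease step. Check extract cytotoxicity before using the patches.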